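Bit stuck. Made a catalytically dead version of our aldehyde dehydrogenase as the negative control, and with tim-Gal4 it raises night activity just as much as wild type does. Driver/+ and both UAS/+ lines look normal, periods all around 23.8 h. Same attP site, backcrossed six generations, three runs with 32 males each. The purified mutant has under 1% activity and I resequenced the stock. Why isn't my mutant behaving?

Your mutant is probably fine, and the extra night activity may have nothing to do with your enzyme. I'd believe the shift and consider these explanations.

1. Most likely, it comes from expressing a protein at all. With tim-Gal4, even unrelated proteins can shift day/night activity while period stays normal, though the cause is unknown. Your parental controls make no driven protein, so backcrossing and repeats can't exclude this. Drive UAS-lacZ and UAS-luciferase from the same attP site and background, each with its own UAS/+ control.
2. The protein may have a noncatalytic role, such as binding a partner or sequestering NAD. Active-site cysteine mutants often still bind cofactor, so if lacZ and luciferase are normal, try a cofactor-binding mutant and check that it's stable.
3. Both constructs could disturb the endogenous enzyme, since these proteins form dimers or tetramers. The mutant could poison the complexes while excess wild type disrupts things another way. Knockdown giving the same phenotype would support this.

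Residual activity is a long shot at under 1%, unless expression is enormous. An activity assay on head extracts would check both that and dominant inhibition.

I'd run lacZ and luciferase first, alongside both constructs and an RNAi line. Call the effect specific only if your enzyme differs from both unrelated proteins as well as its parental controls. If they reproduce the shift, report no evidence of a specific effect. Lowering expression with a weaker driver or tub-Gal80ts at an intermediate temperature may help, but keep the same controls. If the effect is specific but hard to dissect, use loss of function and rescue with each construct at modest levels, which tests whether the gene's normal job needs catalysis.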